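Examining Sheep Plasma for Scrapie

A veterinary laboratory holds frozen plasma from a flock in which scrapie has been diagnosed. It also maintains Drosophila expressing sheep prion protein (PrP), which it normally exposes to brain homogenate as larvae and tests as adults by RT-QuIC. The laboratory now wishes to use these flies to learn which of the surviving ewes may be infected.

Changing the sample requires changing the readout. Infected brain gives PrP flies both seeding activity and illness. Infected plasma can impair climbing and shorten life while head RT-QuIC stays negative, perhaps because blood prions are too scarce or propagate differently. Plasma is therefore judged by PrP-dependent illness.

1. Assign every sample to PrP flies and to non-PrP flies carrying the same driver. The latter reveal ordinary toxicity.
2. Include buffer, uninfected plasma and plasma from a confirmed scrapie case, matching anticoagulant and storage. Plasma spiked with brain is unsuitable, since it only demonstrates detection of brain prions.
3. Dilute plasma 1:100 in buffered saline and add 250 microlitres to food containing third-instar larvae. Transfer emerging adults to clean food at 25 °C.
4. For each condition, test three vials of 15 age-matched, mated females repeatedly as they age. Tap them down, wait a fixed time and count those in fixed top and bottom zones.
5. Calculate (N + top − bottom)/(2N), where N counts all flies, and regress this index on age separately for each vial.
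6. Record deaths three times weekly, and compare survival with uninfected-plasma controls by log-rank test.
7. Call a sample presumptively positive when decline is significantly steeper than with uninfected plasma in PrP flies alone. Shorter survival adds support, and negative fly RT-QuIC does not alter the call. Report no effect in either genotype as not detected. Repeat if controls fail, climbing and survival conflict, or both genotypes suffer.
8. Corroborate positives by feeding head homogenate from 40-day-old exposed flies to fresh PrP larvae. The defect should transfer only from PrP flies, which argues against leftover inoculum.

The evidence rests on few donors, and field accuracy is unknown. Establish a minimum slope difference and follow-up period with known infected and uninfected sheep, then check that rule on a separate blinded panel. Confirm positives independently in material from the ewe.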